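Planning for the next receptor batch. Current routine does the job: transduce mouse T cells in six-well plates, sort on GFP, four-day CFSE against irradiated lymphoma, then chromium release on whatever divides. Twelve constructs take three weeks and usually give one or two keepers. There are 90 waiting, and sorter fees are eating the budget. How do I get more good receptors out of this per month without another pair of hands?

Drop the sort and replace the CFSE screen with an overnight activation assay in 96-well plates. Gating on GFP gives you the same information on an analyzer. You may also gain keepers, because T cells can kill a tumor without measurably dividing against it, and those receptors currently never reach your chromium assay.

1. Make virus in 12- or 24-well plates and transduce one batch of activated T cells in RetroNectin-coated 24-well plates, using about 500,000 cells per construct. Start with 24 to 30 constructs, plus empty vector and a known keeper. Roughly 10 to 20% GFP is enough.
2. Expand until about day six or seven after activation, with the last night in low IL-2 so that background markers settle.
3. Plate 50,000 to 100,000 T cells at 1:1 with lymphoma, with an antigen-negative or irrelevant line, and alone, in duplicate. Include anti-CD3 control wells. Irradiation is unnecessary overnight, but dye-label the lymphoma so that you can exclude it.
4. At 18 to 24 hours, stain for viability, CD8, CD69 and CD137, and read on a plate sampler if available. Rank by the tumor-induced increase in GFP-positive cells, with GFP-negative cells as the internal control. Freeze supernatants for IFN-gamma on borderline hits.
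5. Take the best few into chromium release, unsorted, with ratios corrected for GFP percentage and total T cell numbers matched using mock cells. Save sorting and CFSE for finalists that need them.

Before switching, run a few old keepers and CFSE rejects through it, including chromium release, to set the cutoff by killing and confirm that it finds your winners. If any rejects kill, rescreen the rest, since they're already cloned. Freeze spare virus so that confirmation doesn't need another transfection.

If your receptors are alloreactive and you keep CFSE as a screen, also stimulate with irradiated splenocytes of the lymphoma's MHC haplotype, using responder-strain splenocytes as the control. They can reveal killers that the tumor misses, so send anything that passes either test to chromium. For tumor-specific antigens, splenocytes need the antigen supplied.

Staggered batches of 30 should clear the backlog in about six weeks after the pilot. At your present hit rate, expect roughly 8 to 15 keepers in total.

If analyzer time is also expensive, screen by IFN-gamma ELISA alone, accepting more dependence on transduction efficiency. For a continuing stream of hundreds, an NFAT reporter line (TCR-negative and CD8-positive, for TCRs) repays the setup, with hits confirmed in primary cells.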